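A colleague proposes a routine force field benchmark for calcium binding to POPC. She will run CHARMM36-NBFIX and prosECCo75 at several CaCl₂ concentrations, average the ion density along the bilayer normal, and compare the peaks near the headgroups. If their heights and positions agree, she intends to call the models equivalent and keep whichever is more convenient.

A quick verdict of equivalence would miss a large difference in binding. These models do give similar Ca²⁺ peaks on POPC, but far fewer ions touch the lipids with NBFIX, whose pair-specific terms suppress direct contact. Why so little of this reaches the profile has yet to be settled.

The simulations can stay as proposed, but the main analysis should change. She should select all phosphate and carbonyl oxygens and tally the distinct calcium ions within 0.325 nm of that selection in each frame. After confirming that individual ions come and go repeatedly, she should plot the average tally per lipid against the concentration in the middle of the water layer.

For a cross-check, she can compare the change in the headgroup α C–H order parameter, relative to a salt-free run, with NMR at the same bulk concentration. NBFIX responds too weakly, while prosECCo75 comes nearer to experiment.

I recommend approving the benchmark with contact counts as the deciding measurement.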